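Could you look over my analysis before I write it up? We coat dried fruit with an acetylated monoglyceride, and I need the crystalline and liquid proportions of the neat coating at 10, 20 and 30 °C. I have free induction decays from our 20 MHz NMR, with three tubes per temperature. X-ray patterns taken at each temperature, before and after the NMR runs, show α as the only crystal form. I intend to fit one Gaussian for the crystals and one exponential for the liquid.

Go ahead with your Gaussian and exponential fit.

One function per phase becomes misleading when β or β′ crystals are present and you want to divide the solid among forms. A single damped sinc seems to describe those crystals incompletely, and the Gaussian collects the leftover signal as α that does not exist. That situation calls for an added echo train and distributions of decay functions held within set ranges. Your diffraction patterns show only α throughout the measurements, so there is no β/β′ signal to be misassigned.

1. Fit each decay to S·exp[−½(t/T)²] + L·exp(−t/TL), keeping all four parameters positive. Leave out the sinc term.
2. Measure time from the excitation pulse, so that the amplitudes are extrapolated back through the receiver dead time.
3. Report S/(S + L) as the crystalline share of the proton signal and L/(S + L) as the liquid share.
4. Inspect the residuals as you normally would, and give the mean and standard deviation of the three tubes at each temperature.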